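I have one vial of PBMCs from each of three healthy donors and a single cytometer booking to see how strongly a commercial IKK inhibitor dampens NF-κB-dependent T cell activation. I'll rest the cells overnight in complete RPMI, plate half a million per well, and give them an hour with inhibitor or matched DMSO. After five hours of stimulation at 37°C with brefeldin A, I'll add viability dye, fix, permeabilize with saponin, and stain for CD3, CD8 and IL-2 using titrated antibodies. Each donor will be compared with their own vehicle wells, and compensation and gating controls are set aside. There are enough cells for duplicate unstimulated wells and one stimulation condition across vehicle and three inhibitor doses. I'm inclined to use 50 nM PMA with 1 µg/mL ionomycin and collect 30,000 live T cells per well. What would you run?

PMA with ionomycin suits this question. It bypasses the T cell receptor, which would matter for an inhibitor acting near the receptor, but PMA activates PKC upstream of IKK, so the signal still has to pass through your target. IL-2 also needs NFAT and AP-1, and a strong stimulus could make partial IKK inhibition look smaller than it would under gentler activation. Even so, IL-2 depends enough on NF-κB that I would expect an effective dose to show. Switching to CD3 and CD28 antibodies would probably give far fewer positive cells in five hours, leaving less room to measure a decline with your only vials.

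The usual technical traps are already covered. PMA lowers surface CD4, but you are gating with CD3 and CD8, and any modest CD3 internalization matters little when you stain after permeabilization. Your 50 nM PMA is about 31 ng/mL, an ordinary dose, and five hours with brefeldin A suits IL-2 accumulation. The overnight rest helps thawed cells recover, while adding viability dye before fixation lets you distinguish outright killing from suppression.

Cell numbers also look comfortable. Half a million PBMCs should normally yield 30,000 live T cells, making counting error small beside donor variation, which your within-donor comparison handles. Three donors and three doses will give an approximate size and consistency for the suppression of IL-2 under this stimulus, though not a precise IC50 or proof that the compound acts only on IKK.

I would run it as you have described, with 50 nM PMA and 1 µg/mL ionomycin across vehicle and the three doses, collecting 30,000 live T cells per well.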